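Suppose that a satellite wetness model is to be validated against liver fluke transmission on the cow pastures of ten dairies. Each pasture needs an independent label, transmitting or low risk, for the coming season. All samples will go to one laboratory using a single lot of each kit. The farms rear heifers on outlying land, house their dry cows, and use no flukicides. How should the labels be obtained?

Variation between laboratories is the usual worry, but one laboratory and shared kit lots dispose of it. The harder problem is that each label refers to one place and season, while the animals supplying it have accumulated several. A signal that outlives its cause shifts old exposure onto present surroundings.

Here, antibodies acquired on outlying land would be assigned to the mapped cow pastures. Safe fields would be labelled as transmitting, and a model that correctly rated them low would appear to miss infection.

Mostly seropositive old cows are thus an unsound reference. Limited field evidence indicates that, without treatment, heifer infections can keep many cows positive for years, probably because the last few flukes are slow to die.

On each farm, measure numerical antibody levels before turnout in second-season heifers, first-lactation cows and the oldest cows, and test the adults' faeces. Provisionally assign persistence where levels are modest and diminish with age and eggs are rare. Assign reinfection where old cows combine high levels, strong coproantigen and several egg shedders. Base the final label on initially seronegative cows grazing only the mapped pasture, with serology at housing and faecal tests in winter. Label it transmitting if they convert, low risk for that season if they stay negative, and unresolved if there are no negative animals to follow.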